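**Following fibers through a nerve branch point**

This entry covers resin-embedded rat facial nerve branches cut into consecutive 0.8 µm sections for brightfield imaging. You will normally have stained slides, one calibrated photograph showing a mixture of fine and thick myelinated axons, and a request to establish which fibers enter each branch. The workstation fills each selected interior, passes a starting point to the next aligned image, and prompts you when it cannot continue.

1. Calculate inner diameters as d = 2√(area/π), because axons below 4 µm cause most prompts.
2. If many are that small, photograph and trace every section, even for branch assignments alone. Starting points miss narrow interiors so much more often across larger gaps that total corrections rise, by roughly a third at double spacing and nearly half at triple.
3. Do not approve wider spacing from a tilt calculation, which ignores wandering, changing outlines and misalignment.
4. Capture about ten pixels across each axon in grayscale. Fewer pixels mean more handwork, and binarizing can breach sheaths.
5. Before omitting sections, run identical, representative axons through a short length at full, half and one-third sampling. The penalties above have a narrow basis and may differ for your nerve.
6. Compare total prompts over that length, since totals reflect the correction burden. Budget axons × images × the prompt rate at your chosen spacing.
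7. Trace, circling unfillable interiors manually. Review jumps, abrupt area changes and traces between sheaths, because these may trigger no prompt.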